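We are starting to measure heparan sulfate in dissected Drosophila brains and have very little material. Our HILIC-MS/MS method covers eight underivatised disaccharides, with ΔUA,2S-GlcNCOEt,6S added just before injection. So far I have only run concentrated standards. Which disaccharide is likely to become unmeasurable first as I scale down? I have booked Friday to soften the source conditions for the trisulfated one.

Spend Friday morning on ΔUA,2S-GlcNAc,6S instead. Your internal standard is very similar to it, and background from the spike can bury it while the trisulfated compound remains measurable. A penalty near tenfold is possible, though poorly established across lots and instruments.

Begin with solvent and several vials holding only internal standard, and inspect every analyte channel. Halve and double the spike. If the background follows, use the lowest spike that integrates precisely, or change lots, keeping samples and calibrants matched. If those vials are clean, go on to your source conditions.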